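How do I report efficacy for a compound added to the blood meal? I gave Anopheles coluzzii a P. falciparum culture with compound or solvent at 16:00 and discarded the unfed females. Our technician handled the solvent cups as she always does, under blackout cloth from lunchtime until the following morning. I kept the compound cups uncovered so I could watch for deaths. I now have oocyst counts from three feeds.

A percentage calculated from these counts would probably overstate your compound's effect. Mosquitoes of this species develop more oocysts, and more of them become infected, when kept dark around the meal. Only your controls had the cloth. A shared feeding time and full abdomens do not cancel that advantage, and your data cannot separate it from drug activity.

Repeat the feeds with every cup dark from 13:00, under foil for the meal, and in an opaque container for about 18 hours before returning to 12:12 lighting. Score deaths in both groups at the same times, and check temperature and humidity under the covers.

Then analyse infection status with a binomial model and counts with a negative binomial model, treating feed and cup as random. Report 100 × (1 − compound/solvent) for each, together with control values, ideally at least 50% infected and five oocysts per midgut.

The effect is documented in just one colony, so add covered and uncovered solvent cups in one incubator to learn its size in yours.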